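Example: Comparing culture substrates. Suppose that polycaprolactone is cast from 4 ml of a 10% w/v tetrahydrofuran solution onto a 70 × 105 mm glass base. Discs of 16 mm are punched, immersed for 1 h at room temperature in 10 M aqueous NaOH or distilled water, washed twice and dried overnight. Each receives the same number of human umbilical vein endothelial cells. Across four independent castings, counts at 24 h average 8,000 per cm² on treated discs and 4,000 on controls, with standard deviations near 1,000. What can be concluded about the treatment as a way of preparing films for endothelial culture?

Let's first work out how much film we have. Four millilitres at 10% gives 0.4 g of polymer over 73.5 cm², and with a density near 1.14 g/cm³ that makes it roughly 50 µm thick. Alkaline etching is a familiar treatment for polyester fibres and sheets, and it relies on hydroxide attacking the outside while leaving enough sound material underneath. We should check that this holds for a thin film in 10 M alkali.

To consume a substantial part of the disc, say a fifth of its thickness, we would need to lose about 5 µm from each face within the hour. That might worry us with a readily hydrolysed polyester such as amorphous poly(lactide-co-glycolide), or with submicron fibres. Polycaprolactone, however, is hydrophobic and semicrystalline, takes up little water, and hydrolyses slowly. Aqueous hydroxide barely penetrates it, and bulk loss at room temperature generally takes much longer than an hour. We therefore expect shallow etching and some roughening of an intact disc, with new carboxylate and hydroxyl groups on its surface.

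We might also ask whether alkali survives the two washes. A dense film holds little liquid, and the medium would buffer traces. Enough carryover to matter would tend to harm cells on the treated discs, so it is a poor explanation for their higher counts.

We can conclude that the treatment improves these films for initial endothelial culture, giving about twice as many adherent cells at 24 h. The gain of 4,000 per cm² is large beside standard deviations near 1,000 across four castings. The likely explanation is a more wettable, slightly rougher surface that presents adsorbed adhesion proteins more favourably. At this early time the counts mainly reflect attachment and survival, so longer-term growth and endothelial function remain separate questions.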